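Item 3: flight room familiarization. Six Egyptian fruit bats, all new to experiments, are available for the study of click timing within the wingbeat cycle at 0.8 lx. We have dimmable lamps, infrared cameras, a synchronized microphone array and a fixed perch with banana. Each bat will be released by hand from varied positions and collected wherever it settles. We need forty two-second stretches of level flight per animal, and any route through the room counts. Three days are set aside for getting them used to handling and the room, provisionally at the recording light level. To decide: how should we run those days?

The cameras will register wing position and the microphones the arrival of tongue clicks, on a shared clock. To read those as click timing in ordinary flight at 0.8 lx, I need bats that fly steadily, click while doing so, and are no longer reacting mainly to being handled. The three days serve to make that last assumption reasonable.

I could start with brighter lamps so that the animals learn the perch, then dim them gradually. That would be useful if a trial depended on a landing or a repeatable approach. Here, though, any route counts and each bat is collected wherever it settles, so one that never finds the banana can still supply all forty stretches. Egyptian fruit bats also see well in dim light and have sonar for obstacles, so I see little reason to expect 0.8 lx to ground them. A brighter start would add a transition for them to get used to.

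Might they instead learn the room by sight and stop clicking? Their click rate can vary with light and familiarity, but this species echolocates in dim conditions even when vision is available. Training in darkness to encourage clicking would make the recording light unfamiliar, when settled behavior at that light is what the study is meant to describe.

The fixed perch could encourage short, direct trips, leaving less than two seconds of level flight. However, release positions already vary, which allows longer routes, and the requirement comes to only eighty usable seconds per animal, gathered over repeated releases. A short flight costs another release. Varied routes also change how long a click takes to reach each microphone, but the synchronized array and cameras provide the positions needed to recover emission times, so there is no need to train a standard path.

I would run all three days at 0.8 lx as proposed, with the same gentle handling, varied hand releases and collection that will be used during recording, and with the banana available whether or not they choose to land there.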